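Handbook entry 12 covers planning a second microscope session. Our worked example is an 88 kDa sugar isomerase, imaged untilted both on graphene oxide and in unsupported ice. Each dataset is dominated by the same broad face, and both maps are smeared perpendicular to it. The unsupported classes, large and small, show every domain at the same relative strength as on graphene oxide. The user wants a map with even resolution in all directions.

A map reflects the majority of its particles, so a truncated map from unsupported ice can conceal a few whole molecules with useful views. That would call for removing the dominant partial classes and reclassifying the rest in 2D. This isomerase, however, is complete in both preparations. With no partial population masking anything, treat it as ordinary preferred orientation and test tilting.

1. Collect a short trial at 30–35° in unsupported ice, without a phase plate. The enzyme survives there, and such tilts can help even below 100 kDa.
2. Choose thin ice, because tilting lengthens the beam's path and costs signal.
3. Look for new 2D views with clear secondary structure. Sensible contrast transfer function estimates alone do not show that particles will align.
4. Reconstruct, then compare angular coverage and directional resolution with the untilted map. Isotropy can improve while resolution stays modest.
5. Commit the rest of the session only if the map improves, since success with tilting varies between labs.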